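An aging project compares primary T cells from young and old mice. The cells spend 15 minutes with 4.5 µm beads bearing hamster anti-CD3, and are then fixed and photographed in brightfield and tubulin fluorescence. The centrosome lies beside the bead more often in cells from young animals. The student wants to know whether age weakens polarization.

**What else could produce this difference?**

The young cells might engulf more beads. An internal bead can sit beside the centrosome without any surface synapse, and brightfield can miss that. Jurkat cells and primary human T cells can both take up anti-CD3 beads. That gives no rate for these mouse cells, so uptake must be measured at both ages.

**How should the student check and score?**

She should fix fresh conjugates and add fluorescent anti-hamster IgG before permeabilizing, which leaves enclosed beads unstained. Z-stacks with phalloidin will also reveal deep wrapping. She should report the engulfed or deeply wrapped fraction and score only confirmed surface contacts, counting centrosomes less than 4 µm from the bead's center. Until then, her images establish only proximity.

**What if many beads are inside?**

Discarding those cells could leave an unrepresentative subset at each age. She should instead stimulate on flat, antibody-coated glass and examine at least 70 cells per condition, counting centrosomes that are centered and at the glass in xz and yz views.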